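Dear student,

Something that matters only in particular company will seem unimportant whenever we test it without that company.

Sheets of colon cells look healthy on an ordinary membrane while their upper surface is in air, so a better support seems pointless. Remove the oxygen above them and add bacteria, and they break down. A collagen film on a large-pore membrane keeps them whole, possibly by softening the surface and spreading nutrients.

Likewise, a fungal protein that suppresses plant immunity seems to do nothing when paired with the plant's receptor alone. Its effect appears only when a second fungal protein provokes the receptor to kill the cell. Both simple tests omit the circumstance in which a difference could show. Now consider your project.

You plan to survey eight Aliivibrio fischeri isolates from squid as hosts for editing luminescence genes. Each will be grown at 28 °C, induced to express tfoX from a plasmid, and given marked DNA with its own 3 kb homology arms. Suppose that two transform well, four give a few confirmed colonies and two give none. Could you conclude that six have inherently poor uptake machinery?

Your survey also judges a component in one simplified setting. The uptake machinery, like the suppressor or the collagen, can show its worth only in the right circumstances. What may be missing here is an activator, so adding stress, as with the colon cells, is not the remedy. In related Vibrio species, uptake genes need QstR as well as TfoX. You could therefore condemn sound machinery that was barely switched on.

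Conclude only that six respond poorly to tfoX alone. A QstR shortage is a suspicion in your isolates, but test it before deleting the nuclease gene dns. Put qstR behind tfoX in one inducible operon, and compare it with tfoX and empty vector, using 300 ng of donor throughout. A large rise in transformants per viable cell would suggest that QstR was limiting. The sparse Vibrio evidence makes your four weak isolates the best prospects, and offers little hope for the two blanks.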